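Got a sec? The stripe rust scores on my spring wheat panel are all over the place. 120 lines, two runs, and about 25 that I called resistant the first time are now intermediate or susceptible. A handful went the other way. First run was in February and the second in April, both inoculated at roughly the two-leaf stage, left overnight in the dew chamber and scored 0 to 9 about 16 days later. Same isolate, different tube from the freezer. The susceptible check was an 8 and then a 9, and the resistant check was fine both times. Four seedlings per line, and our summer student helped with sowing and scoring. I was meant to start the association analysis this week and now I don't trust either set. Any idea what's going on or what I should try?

My best bet is that April was a tougher test, with a livelier tube of spores or different greenhouse conditions exposing lines with partial resistance. Your checks sit at the extremes, so they would hide that. Stripe rust resistance is sensitive to temperature and light, and a cooler February may also have left slow lines not yet sporulating at day 16. Next I'd suspect scoring differences or sowing errors, then a contaminated tube.

Plot one run against the other, marked by scorer and tray, and pull the temperature logs. A general upward drift suggests conditions or dose. Shifts tied to one person suggest scoring, and clustered flips in both directions suggest misplaced labels. Clean jumps from 2 to 8 in lines sharing a gene suggest another race. Also see how many merely crossed your cutoff by a point.

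Then retest the changed lines and ten stable ones with both tubes, or their increases, using eight seedlings each and differentials if available. Check germination, weigh equal spore doses, give 24 hours of dew at 10 °C, and grow at 15 to 18 °C. Score blind at days 16 and 20. If the tubes differ in virulence, treat the runs as separate traits.

You can still start this week, analysing each run separately on the raw scores and trusting the peaks they share.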